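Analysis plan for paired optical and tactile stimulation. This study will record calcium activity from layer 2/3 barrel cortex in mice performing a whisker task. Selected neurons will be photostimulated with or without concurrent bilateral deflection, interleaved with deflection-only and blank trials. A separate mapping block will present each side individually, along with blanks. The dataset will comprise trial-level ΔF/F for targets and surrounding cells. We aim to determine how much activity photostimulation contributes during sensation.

Expected responses will be specified by cell class. Targets well driven by contralateral whiskers will be expected to reach the linear sum, without adjustment for inhibition. Untuned and ipsilateral-preferring targets will be expected to miss it by approximately 0.1 ΔF/F. A pooled estimate would mostly reflect the untuned majority and wrongly attribute its suppression to driven cells.

1. Classification will use only the mapping block. Preference will be the area under the ROC curve (AUC) between sides. Responsiveness will be 2 × AUC − 1, using the AUC between stimulus and blank. Ensembles selected for tuning will also be subdivided.

2. For each class and session, we will obtain mean responses to photostimulation (P), deflection (S) and their combination (C).

3. We will compare C with P + S in driven contralateral targets and with P + S − 0.1 in the remainder. Targets lacking a sensory response are thus expected to fall below P, which will not be grounds for exclusion.

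4. A pilot will replace the provisional shortfall with D = P + S − C, reported by class with confidence intervals.

5. Power calculations will initially assume standard deviations for D of 0.07 to 0.11 across target groups, with effects of both 0.1 and 0.05. Session numbers will be set by the rarest class, since few neurons respond strongly to both light and touch.

6. Validation will examine whether D tends to zero in the most responsive targets, and whether C − P declines in sessions where responsive non-targets have larger sensory responses. Non-targets will not serve as an unaffected reference, because photostimulation can lower their responses by around a fifth.

The starting values are not widely validated, and we will re-estimate them after any change of indicator, power or timing. Whether suppression subtracts or divides is unresolved, so D will not be assumed constant across P. Conclusions about additivity will be confined to fluorescence.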